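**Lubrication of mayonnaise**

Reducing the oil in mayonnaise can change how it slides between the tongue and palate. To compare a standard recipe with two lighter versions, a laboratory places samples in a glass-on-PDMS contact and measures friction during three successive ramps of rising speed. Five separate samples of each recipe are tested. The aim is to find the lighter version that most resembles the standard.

Build each recipe's Stribeck curve by averaging, speed by speed, only the first ramps of freshly loaded samples. Rubbing may break the emulsion and deposit an oil film, which lowers friction unequally among recipes. Pooling the ramps, or rejecting the first as running-in, could thus produce a false match.

Average ramps two and three separately to assess shear stability, and report each sample's fractional loss of peak friction between ramps one and three, (μ₁ − μ₃)/μ₁. The mechanism is inferred mainly from model cheese spreads, so examine the mayonnaise microscopically before and after sliding.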